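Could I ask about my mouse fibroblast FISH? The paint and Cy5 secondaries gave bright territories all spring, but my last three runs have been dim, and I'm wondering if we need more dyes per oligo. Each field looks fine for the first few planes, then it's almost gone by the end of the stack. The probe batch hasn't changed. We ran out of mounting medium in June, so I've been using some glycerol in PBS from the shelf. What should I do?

Your Cy5 is almost certainly bleaching because plain glycerol in PBS contains no antifade. The timing fits, and good signal in the first planes means the hybridization is working, so you shouldn't need more dyes per oligo.

1. Confirm it on a slide you already have. Take a stack in the reverse direction on a fresh field, then return to the starting plane. With bleaching, the signal fades in acquisition order and that plane is now dim too. If it is still bright and the deeper planes are always worse, check the immersion oil and correction collar, although depth rarely costs much signal in flat fibroblasts.

2. Order the mountant you used in spring. SlowFade Diamond is a good alternative that stays liquid and preserves nuclear shape, while ProLong Diamond stores better but can flatten nuclei as it cures. I wouldn't switch to classic Vectashield, which can dim Cy5 and related dyes.

3. To image this week, make 90% glycerol with 20 mM Tris at pH 8 and 0.5% n-propyl gallate. It dissolves slowly, so warm and mix it, then store aliquots in the dark at minus 20°C.

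4. Try rescuing the last three runs. Soak the coverslips off in 2x SSC, wash twice for 5 minutes, drain well and remount. Bleached fields won't recover, but unexposed areas should be usable if the slides were kept cold and dark.

5. Reduce the light dose. Find cells with brief, dim DAPI illumination, acquire the Cy5 stack first, and shutter between planes. Steps of about 0.3 µm are usually enough for territories.

To check the fix, take 30 exposures of one plane in each mountant at identical settings and compare the decay. If fading is still fast, check whether the illumination power has changed, then try a fresh glucose oxidase and catalase imaging buffer with glucose, or secondaries carrying the more photostable ATTO 647N.

Leave the faded stacks out of any volume or intensity measurements, because bleaching makes territories look artificially small.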